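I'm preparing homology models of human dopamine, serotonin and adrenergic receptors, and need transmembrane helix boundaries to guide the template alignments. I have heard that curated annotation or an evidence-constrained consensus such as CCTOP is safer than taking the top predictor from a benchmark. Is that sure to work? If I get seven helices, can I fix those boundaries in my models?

Yes, that is the right default. Swiss-Prot and CCTOP each give seven helices for about nine in ten human GPCRs, whereas some well-scoring predictors drop to about half in at least one setup. But no, seven helices do not establish that the boundaries or orientation are right. Here is how I would proceed.

1. Retrieve the Swiss-Prot features and use CCTOP for gaps. It weights ten predictors by accuracy, from 0 to 1, and experimental evidence by 20. It also borrows evidence from homologs with over 40% identity, over 80% of the query's length and all their own helices aligned. Don't assume any consensus will do, as TOPCONS trails the best individual predictor on some general benchmarks.

2. For sequences you submit, it is reasonable to remove transit and signal peptides, setting the new N-terminus as non-cytosolic after a signal peptide is cut. Whether this helps the count remains open. Signal peptide calls err in both directions, so review them.

3. Should you want a single predictor, try three or four in your own pipeline, including HMMTOP and TMHMM. Their order reverses between labs, possibly because of the sequences chosen or how the tools are run. Use about 50 full-length GPCRs with well-supported counts across the large subfamilies. About 90% agreement with no weak subfamily qualifies a tool for counting helices, with unusual counts inspected. Otherwise, trace a few failures through settings, trimming and parsing, and go back to step 1 if they persist.

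4. Regard CCTOP reliability below about 85% as less certain. That catches a large minority of predictions, and the cutoff isn't established for aminergic receptors specifically.

For your models, use the curated boundaries as starting positions, compare them with the helices in your template structures, and let the templates decide the ends wherever the alignment is clear.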